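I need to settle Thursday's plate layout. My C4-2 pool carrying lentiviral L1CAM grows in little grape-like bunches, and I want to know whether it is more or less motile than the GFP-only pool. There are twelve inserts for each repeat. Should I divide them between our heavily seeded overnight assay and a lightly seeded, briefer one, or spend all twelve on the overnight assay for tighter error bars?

I should divide them. L1CAM-overexpressing C4-2 cells fall well behind controls in the dense, long format, yet come out ahead in the sparse, brief one. More overnight replicates would only make me more confident in half of the picture.

That gives three inserts per pool at 2 × 10⁵ cells for 16 hours, and three per pool at 2 × 10⁴ for less time, all 24-well with 8 µm pores. Before Thursday I need a pilot to find an early stop at which both pools are countable. I will cut number and time together, since the reversal belongs to that combination, and work out L1CAM over GFP within each format.

Should the ratios disagree, both go in the figure, described as an effect that depends on conditions. I would then run both densities for one duration and look at the upper surfaces before swabbing. An early lead might come from quicker attachment, so any claim about individual speed waits for single-cell tracking. I am booking the pilot and splitting the plate.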